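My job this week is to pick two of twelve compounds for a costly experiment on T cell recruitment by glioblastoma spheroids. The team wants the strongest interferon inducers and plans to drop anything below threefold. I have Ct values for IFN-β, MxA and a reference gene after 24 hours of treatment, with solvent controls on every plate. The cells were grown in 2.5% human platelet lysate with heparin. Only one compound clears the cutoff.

Dropping eleven compounds depends on those controls being at rest, and I cannot assume that they were. Platelet lysate can trigger interferon signalling in glioblastoma cells, even at 2.5%. Fold change is 1 + added signal/baseline, so an elevated baseline could push useful compounds below threefold. Priming might instead flatter the apparent winner. Reanalysing these plates cannot settle either possibility.

I will hold the shortlist and move cells into 10% fetal bovine serum (FBS) without heparin for a provisional two or three passages, keeping a lysate culture alongside. Then I will compare untreated cells at equal density at 24 hours, including FBS plus heparin. In three independent cultures, I will measure phospho-STAT1, total STAT1, IFN-β and MxA, calculating every 2^(−ΔΔCt) against the FBS vehicle.

Once the FBS baseline stays low and the cells respond to interferon and transfected poly(I:C), I will retest all twelve in one FBS lot and choose from those results. The effect on screens is inferred, so if both media prove equally quiet and responsive, the original list can stand.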